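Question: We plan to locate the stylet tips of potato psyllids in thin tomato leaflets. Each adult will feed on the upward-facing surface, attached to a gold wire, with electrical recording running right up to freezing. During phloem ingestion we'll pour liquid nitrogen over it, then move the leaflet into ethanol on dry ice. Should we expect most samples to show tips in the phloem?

Best answer: Most people would worry that feeding might stop before the pour, but your continuous recording will reveal that. My concern is that liquid will strike something only lightly anchored, and displaced objects leave misleading blanks. In skin permeation tests, loosely weighted microneedles can lift out under a liquid reservoir, making the drug seem unable to cross.

Your stylets could be withdrawn too, so that real phloem contacts go unrecorded. With aphids, direct pouring tends to remove insect and stylets together. For psyllids that is a suspicion, but I wouldn't count on most samples working.

Secure leaflet and wire to a rotatable holder, hang the insect underneath, check the waveform, and pour on the opposite face. Compare stylet retention and tissue preservation against direct pouring in a pilot, searching even leaflets that have lost the body. Shielded aphids leave stylets in only a third to a half of attempts, so provisionally allow at least two or three freezes per sample.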